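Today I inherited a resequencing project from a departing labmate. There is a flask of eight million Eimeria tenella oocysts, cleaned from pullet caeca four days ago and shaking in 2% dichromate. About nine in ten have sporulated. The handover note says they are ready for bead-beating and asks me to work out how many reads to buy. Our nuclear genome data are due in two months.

The detail that matters is that these oocysts left the gut only four days ago. Sporulated or not, they probably carry enough host and bacterial DNA to swamp a library. That DNA seems to decay over subsequent weeks, so waiting could give me dozens of times more nuclear coverage.

I will leave the flask shaking at about 21°C until five weeks from harvest and keep it out of the freezer. If the deadline moves, a little over two weeks may deliver more than half the benefit. Organelles give me no reason to hurry, as they amount to only about 6% of parasite DNA.

Nobody knows the optimum, so I will look for a plateau in nuclear copies per nanogram using weekly qPCR. Then I will wash, bleach, and extract using 0.5 mm glass beads, initially for three 30-second bursts. Much more than 4 µg would suggest lingering contamination.

Provisionally, I will budget 15 million reads for roughly 9×, and let a shallow pilot set the final order.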